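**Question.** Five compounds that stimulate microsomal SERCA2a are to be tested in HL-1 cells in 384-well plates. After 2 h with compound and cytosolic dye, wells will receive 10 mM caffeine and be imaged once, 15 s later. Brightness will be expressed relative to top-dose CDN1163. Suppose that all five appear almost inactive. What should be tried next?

**Model answer.** A single late reading cannot distinguish a large response from a persistent one. If the standard happens to persist, it will dominate the comparison whatever the true sizes.

Normal caffeine transients halve in about 3 s, so even an enlarged one has largely vanished by 15 s. Effective compounds could be wrongly dismissed as unable to enter cells. CDN1163 stays bright because, as well as increasing the peak, it prolongs half-decay to around 50 s at high doses, possibly by slowing Na⁺/Ca²⁺ exchange. Other activators need not share this property.

Repeat the assay kinetically, with 10 s of baseline and frames no more than 2 s apart for two to three minutes. Score peak minus baseline against same-plate vehicle, where about 150% is useful. Determine half-decay for each well and set aside markedly slowed doses as confounded. Retain CDN1163 as evidence that the plate works, without scaling to it.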